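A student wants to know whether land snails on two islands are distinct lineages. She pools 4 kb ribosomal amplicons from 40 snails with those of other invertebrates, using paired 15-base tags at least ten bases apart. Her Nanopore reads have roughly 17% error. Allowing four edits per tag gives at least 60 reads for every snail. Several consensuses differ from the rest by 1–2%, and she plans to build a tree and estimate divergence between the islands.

**Question 1. Can she interpret those differences as evolutionary divergence?**

She cannot do so yet. Four edits appears safe under the rule 2k + 1 ≤ d, where k is the number of errors and d is the tag separation. However, real tags may contain more than k errors, indels reduce the effective separation, and approximate searches can hit neighbouring sequence. Reads then enter the wrong sample, and consensus calling does not reliably suppress them. The resulting error can reach a couple of percent, as large as her signal, and could create long branches or false lineages.

**Question 2. How should she prepare the sequences for the tree?**

Above all, she should sort the reads again, accepting only those with both tags within two edits. Primer tolerance is a separate setting. After quality and length filtering, each snail needs at least 30 reads. She may try three edits for those that fall short, but must otherwise resequence, planning for 100 or more retained reads.

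Next she should cluster each sample or search it against a local reference library. Other pool members point to tag crossover, whereas food, mites or fungi can persist at any stringency. She can then assemble and polish the snail reads and recalculate distances.

**Question 3. How can she show that the remaining differences exceed technical error?**

She should compare a few consensuses with independent references, both counting and ignoring indels, and expect roughly 0.1–0.2% error. Repeated random subsamples of deeply covered snails will show where accuracy flattens. If it is still improving at her working depth, she needs more sequencing.

Because the recommended thresholds have been checked on few taxa and older chemistry, she should also vary the edit limit and stay below any jump in wrong taxa or unused tag pairs. A well-covered snail that looks divergent only under looser matching should not be reported as a new lineage.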